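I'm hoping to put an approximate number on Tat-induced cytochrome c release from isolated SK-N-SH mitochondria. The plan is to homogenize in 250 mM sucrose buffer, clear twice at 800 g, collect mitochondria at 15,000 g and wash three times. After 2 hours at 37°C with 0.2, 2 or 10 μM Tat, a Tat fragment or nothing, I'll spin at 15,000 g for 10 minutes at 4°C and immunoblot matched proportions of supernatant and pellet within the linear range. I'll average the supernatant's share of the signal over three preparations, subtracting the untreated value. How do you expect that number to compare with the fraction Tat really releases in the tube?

Could mitochondria left in the supernatant pass for released protein? You selected these organelles by pelleting at 15,000 g and washed them three times, so they should come down again, as should swollen or ruptured ones. Tat would have to shred a good share into tiny vesicles that still held their cytochrome c, which is unlikely, since breaking the outer membrane is what lets it out. Slight pellet carryover and spontaneous leakage over two hours also occur in the untreated tube, so subtraction largely removes them. Matched loading in the linear range keeps the shares meaningful. I expect your number to approximate the true Tat-induced release well, within ordinary immunoblot scatter.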